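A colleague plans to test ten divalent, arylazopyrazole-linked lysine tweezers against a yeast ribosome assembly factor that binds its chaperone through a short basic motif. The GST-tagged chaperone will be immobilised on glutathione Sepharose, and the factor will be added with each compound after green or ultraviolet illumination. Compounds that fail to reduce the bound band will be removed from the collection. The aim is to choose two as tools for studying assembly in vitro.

Make fluorescence anisotropy in solution the primary screen, and remove nothing on the strength of these bands. Most tweezers of this design stick to glutathione Sepharose, making their pull-downs uninterpretable and probably masking real inhibitors. This is known from work with Importin α and Taspase 1, so it needs checking with the yeast proteins.

The check is to incubate bait-free beads and assembly factor with solvent or each compound at assay concentration, then wash. Beads that stay yellow, or prey retention that depends on compound, rule out the pull-down for that compound. Those that pass without aggregating protein can still be assayed on beads.

The solution screen should run as follows.

1. Prepare a Cy5-labelled peptide covering the basic motif at 50 nM in PBS at 25 °C.

2. Titrate chaperone to saturation to establish binding and obtain the uninhibited KD, including solvent and free-dye controls.

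3. Preincubate fresh peptide for a fixed time with 20 µM compound, irradiated at 520 nm for E or 365 nm for Z. The order matters, since in bench experience tweezers do not displace tight, preformed complexes.

4. Add chaperone from a stock containing the same peptide and compound concentrations. Record total intensity too, as tweezers quench labelled peptide and quenching alone does not show competition.

5. Fit r = r0 + (rmax − r0) × [S − √(S² − 4Fx)]/(2F), with S = F + x + KD. Here r0 and rmax are the free and saturated anisotropies, F is total peptide and x is total chaperone.

6. Divide each apparent KD by the uninhibited value. Inspect saturation and confidence intervals even when R² is high, and treat unresolved compounds as tied.

Anisotropy has not been shown to predict full-length inhibition better, and a dilute peptide may be easier to block. Start with the largest reproducible shifts, and choose the two tools after confirming them on the whole assembly factor without resin.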